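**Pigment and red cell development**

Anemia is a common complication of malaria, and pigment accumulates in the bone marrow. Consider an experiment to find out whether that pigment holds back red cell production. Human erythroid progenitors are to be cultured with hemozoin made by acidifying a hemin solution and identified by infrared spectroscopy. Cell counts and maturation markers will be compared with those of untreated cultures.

The hemozoin here has been identified but never sized. Its infrared bands appear whether it consists of parasite-sized crystals or the roughly 0.1 µm ones formed by rapid or unstirred acidification. The latter are the stronger stimulus per unit mass in a line of mouse macrophages. Erythroid progenitors may behave differently, but an untreated control cannot reveal whether the preparation matters.

Prepare a second batch by dripping propionic acid into stirred alkaline hemin over 20 minutes to about pH 4, then leaving it still at 70°C for 18 hours. After washing, verify uniform 0.8–1.0 µm crystals by scanning electron microscopy. Compare both batches on growth and maturation across several doses, and adopt the verified one if they consistently diverge.

The most important control is natural pigment supplying the same amount of heme. Synthetic material need not overstate its effect, since unsized precipitates can understate it in human monocytes.

For this marrow model, proceed with synthetic crystals on each endpoint that matches. On the others, record the discrepancy and base the conclusion about anemia on natural pigment.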